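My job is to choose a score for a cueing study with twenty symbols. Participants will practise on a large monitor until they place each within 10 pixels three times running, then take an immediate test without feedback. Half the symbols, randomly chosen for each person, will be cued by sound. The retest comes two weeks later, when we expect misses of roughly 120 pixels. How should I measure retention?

Random assignment deals with the fear that easier symbols will systematically get the cues. I do notice that these reminders supply no correct answer, so they probably preserve whatever each learner believes. When beliefs start far from the truth, as after lax training, distance from the target can miss much of their later movement and understate a cue's protection.

Here, though, the criterion leaves a learned offset of about 10 pixels at most. Distances measured from two points that close can't differ by more than 10 pixels, which is small beside the expected misses. The remembered and studied positions are practically the same reference.

I'll use the ordinary score, straight-line distance from the studied location at retest. For each participant I'll subtract the cued mean from the uncued mean, then test those differences against zero.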